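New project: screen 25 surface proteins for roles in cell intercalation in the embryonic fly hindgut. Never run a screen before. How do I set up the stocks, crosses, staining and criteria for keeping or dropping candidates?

I'd screen zygotic mutants, since RNAi often acts too slowly in embryos. Prioritise by BDGP hindgut expression, order nulls or small deficiencies from Bloomington, and rebalance over lacZ-marked balancers. Pilot with wild type and drm or bowl as a positive control, then run five genes per batch.

Cage about 50 heterozygous females with 25 sibling males and collect overnight at 25 degrees. Dechorionate, fix for 20 minutes in 4% formaldehyde with heptane, and devitellinise in methanol. Stain for Crumbs to outline the lumen and beta-galactosidase to exclude balancer carriers.

Measure hindgut length and width blind in 20 mutants at stages 14 to 15, staging by midgut shape. Keep reproducibly short, wide hits with normal cell numbers but more cells per circumference, confirming with another allele. Shelve negatives unless maternally supplied, in which case try maternal RNAi or germline clones. Uniform loss might hide roles that depend on adhesion differences between neighbours, so before calling an adhesion protein dispensable, make marked mosaics by patchy rescue and score by which intercalating and surrounding cells lack it.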